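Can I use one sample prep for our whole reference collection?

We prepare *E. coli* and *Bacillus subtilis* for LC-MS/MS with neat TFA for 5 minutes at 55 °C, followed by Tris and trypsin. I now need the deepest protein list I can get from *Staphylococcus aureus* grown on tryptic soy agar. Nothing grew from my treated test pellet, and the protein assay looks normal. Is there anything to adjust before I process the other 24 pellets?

Yes, switch these pellets to bead-beating. With *S. aureus*, that acid treatment can cost you around two thirds of your peptide identifications, even though it suits *Bacillus*. Plating tells you that the cells died, and the assay reports bulk protein. Both can look fine when proteome coverage is poor.

Heat about 2 OD units in 500 µL of 2% SDS at 95 °C for 10 minutes. Beat with 0.1 mm silica beads at 6.5 m/s for three 45-second cycles, resting 90 seconds between them. Spin at 10,000 × g for 5 minutes. Clean up 20 µg of supernatant protein on magnetic SP3 beads, then reduce, alkylate and digest overnight at 37 °C with 1:50 trypsin. Confirm inactivation again for the new procedure.

The evidence for the loss is narrow, and your strain may differ. If you would like to keep TFA, first split one culture and prepare it both ways in triplicate. Inject equal peptide amounts with identical settings and turn off match-between-runs. Keep TFA only if it identifies comparably many peptides and proteins.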